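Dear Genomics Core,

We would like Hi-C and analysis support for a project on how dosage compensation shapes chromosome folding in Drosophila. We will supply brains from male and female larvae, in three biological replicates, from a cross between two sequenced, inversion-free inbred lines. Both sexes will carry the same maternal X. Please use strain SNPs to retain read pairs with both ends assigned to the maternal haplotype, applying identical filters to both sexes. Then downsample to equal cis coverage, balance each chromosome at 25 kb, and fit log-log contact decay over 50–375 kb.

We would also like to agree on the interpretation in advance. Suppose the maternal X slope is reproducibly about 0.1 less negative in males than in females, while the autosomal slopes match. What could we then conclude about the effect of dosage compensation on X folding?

A slope difference of 0.1 across 50 to 375 kb means that, with the curves aligned at the near end, males have about 22 percent more contact at the far end. That is modest enough that I would take any other difference between the male and female X seriously.

Sampling noise doesn't worry me much. With a SNP every few hundred bases, perhaps a tenth to a quarter of pairs will be assignable at both ends, but the fit pools roughly 900 bins along the X. Uneven SNP density should affect both sexes alike because they share the maternal X. Downsampling deals with coverage, and matching autosomal slopes would argue against a general difference in fixation or ligation.

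Contacts between homologs could be large enough to matter, since fly homologs pair in somatic cells and only females have a second X. However, your requirement that both ends be maternal removes those contacts. If around one percent of allele calls are wrong, and contacts between homologs are a minority to begin with, the leakage falls far short of 22 percent.

What the filter cannot remove is the physical effect of the partner. The female maternal X was still lying against another chromosome when it was fixed, while the male X was alone. Pairing involves most nuclei at a typical locus, so it would not be averaged away. Where it is tight, it roughly doubles the nearby X chromatin, which could change both how the maternal copy folds and which ends compete for ligation. A uniform loss of cis contacts would leave the slope alone, but an effect that varied by a fifth across your window would account for the whole result. I find that plausible, though I can't confidently predict its direction. The autosomes offer no check, because they are paired in both sexes.

I would run the analysis as proposed and agree on this reading: contacts within the maternal X decay more slowly in male brains over this range. I would be fairly confident of that difference, but it would not establish that dosage compensation causes it, because compensation and the absence of a partner coincide in this design. A causal claim would need a comparison at fixed X copy number, such as males with and without MSL2 depletion.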